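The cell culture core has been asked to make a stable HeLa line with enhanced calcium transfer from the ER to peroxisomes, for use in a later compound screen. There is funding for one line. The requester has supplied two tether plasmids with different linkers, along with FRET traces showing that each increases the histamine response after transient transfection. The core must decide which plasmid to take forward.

**Qualifying a tether before making a line**

Do not choose from the supplied traces alone. Both plasmids may work alongside native contacts while differing in their ability to support transfer when those contacts are lost. Steps 1 and 3 matter most.

1. Set up six conditions: each tether and a non-bridging control, under control siRNA and ACBD5 siRNA. Add siRNA 72 hours before imaging, and tether and sensor plasmids 24 hours before. Depleting the native tether ACBD5 reveals what each candidate can restore.
2. Confirm knockdown by immunoblot and track peroxisomes at 50 ms intervals. Detached organelles should move faster, by something on the order of 100 nm/s. Track before stimulation, which slows them.
3. Measure each cell's fraction of tether signal on peroxisomes and their distance from the nucleus. Compare candidates where their peroxisomal signals overlap. A linker can leave a tether diffuse or cluster peroxisomes beside the nucleus, where the ER may behave differently, so total brightness is a poor basis for matching.
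4. Apply 100 µM histamine in calcium-free buffer, allow recovery, and add 1 mM calcium. Knockdown should weaken uptake after ER release and largely spare uptake after plasma membrane entry.
5. Tabulate baseline ratio, peak, and peak minus preceding baseline, then repeat with a cytosolic sensor. Tethers can lower the baseline, enlarging a rise without raising the peak.
6. Test the tether-by-knockdown interaction, counting independent transfections as replicates. Check whether any advantage survives at similar targeting and position, since either could explain it.
7. Favor the plasmid that rescues reproducibly, and confirm enhancement with ACBD5 intact, as it will be in the screen. Label its advantage a construct effect unless electron microscopy shows different gaps with comparable targeting, position, contact extent and cytosolic responses.

The supporting evidence is narrow, the matching is unvalidated, and no optimal gap is known. Estimate effect sizes in a pilot before starting selection.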